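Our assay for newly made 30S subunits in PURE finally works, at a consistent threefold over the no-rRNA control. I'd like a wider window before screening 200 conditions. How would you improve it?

I'd go after the background first, since signal without rRNA usually comes from native 30S carried in with the 50S or other components. Compare your no-rRNA control with reactions lacking 50S or reporter template. If omitting 50S removes most of it, repurify the 50S through a second sucrose gradient at about 1 mM magnesium, taking the heavy side of the peak. If it survives without 50S, suspect ribosomes in the PURE components. If it survives without template, check the reagents and plate.

Then I'd try these in order:

- Take a time course and use the interval with the best ratio, since new subunits appear after a lag while contaminants start immediately.
- Titrate 50S and reporter template downward in twofold steps. If rRNA is transcribed in the reaction, favour its template, as the two compete.
- Test magnesium in 2 mM steps around your current value, because assembly and translation have different optima.
- If background persists, use an orthogonal anti-Shine-Dalgarno and reporter pair, or C1192U rRNA with spectinomycin. Both require cloning but select for new subunits. Published pairs leak in some systems, so test the reporter with native ribosomes alone. If it leaks, try complementing both the standard strong Shine-Dalgarno and the anti-Shine-Dalgarno, so the reporter pairs poorly with native 16S, then supply bS1 and retest.

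Before spending long on this, run a plate with about 16 positives and 16 negatives. If Z′ exceeds 0.5, threefold is already enough to screen. Use one batch of reagents throughout, and retest hits with their own no-rRNA controls, since some conditions will simply boost background translation.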